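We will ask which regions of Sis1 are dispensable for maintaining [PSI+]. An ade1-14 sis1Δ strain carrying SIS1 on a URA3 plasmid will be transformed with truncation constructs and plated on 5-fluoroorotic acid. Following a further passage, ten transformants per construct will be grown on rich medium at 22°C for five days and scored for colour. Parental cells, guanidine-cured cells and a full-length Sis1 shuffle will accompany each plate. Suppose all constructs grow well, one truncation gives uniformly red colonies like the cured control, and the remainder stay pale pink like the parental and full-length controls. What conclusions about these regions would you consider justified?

Colour reports read-through of ade1-14, so it reflects the availability of soluble Sup35 rather than the aggregates themselves. In principle, altered Sis1 could weaken suppression while the prion persists, or lighten colonies that have lost it. To mislead here, however, a truncation would have to restore termination enough to match cured cells in all ten transformants, or create prion-independent suppression that happens to match the parental pink. Partial effects would more likely give intermediate shades or sectors. Good growth and agreement with controls on the same plate make either mimicry unlikely.

A second consideration is whether a failing prion has had time to disappear. Selection on 5-fluoroorotic acid, another passage and the final growth provide several dozen generations, as a rough estimate. Substantial instability should therefore appear as red colonies or sectors, although a very low loss rate could be missed.

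The justified conclusion is that the regions removed from the pink constructs are dispensable for maintaining this [PSI+] variant under these conditions. The red construct supports viability but fails to maintain the prion, implicating its missing sequence in propagation, either directly or through the amount or folding of Sis1. An immunoblot would help address abundance, and continued redness after restoring full-length SIS1 would confirm loss. The results do not establish that separately dispensable regions can be removed together, or that other prion variants share the same requirements.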